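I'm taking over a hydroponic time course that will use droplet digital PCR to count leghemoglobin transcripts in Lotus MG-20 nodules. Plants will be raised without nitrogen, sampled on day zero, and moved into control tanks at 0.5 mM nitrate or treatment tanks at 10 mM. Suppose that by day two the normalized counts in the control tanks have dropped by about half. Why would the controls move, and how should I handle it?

Writing the drop off as drift and dividing it out could erase part of the very response I'm after. My control tanks deliver nitrate, and two days at 0.5 mM can cause a fall of this size in previously nitrate-free MG-20 nodules. That repression relies at least in part on the regulator NLP4, though I can't call that the complete mechanism. Counting molecules digitally does nothing to repair a treated reference.

I also can't assign the entire fall to nitrate yet. Lb1 and Lb2 decline as nodules age, and the transfer might contribute, so day zero is no substitute for an untreated sample on day two.

I need replicate tanks at 0 mM, with plants moved and sampled exactly like the rest, plus 10 mM KCl tanks for salt effects. For each gene, I'll divide normalized counts at each dose by those from the same day's nitrate-free plants. I'll add those tanks and relabel the old controls as the low-dose treatment.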